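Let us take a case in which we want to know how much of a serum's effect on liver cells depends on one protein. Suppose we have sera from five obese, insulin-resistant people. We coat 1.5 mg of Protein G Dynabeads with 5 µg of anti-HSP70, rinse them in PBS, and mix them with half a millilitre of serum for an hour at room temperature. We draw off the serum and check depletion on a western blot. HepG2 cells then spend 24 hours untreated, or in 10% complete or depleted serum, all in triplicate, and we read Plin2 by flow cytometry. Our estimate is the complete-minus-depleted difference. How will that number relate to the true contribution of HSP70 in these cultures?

My first thought is that the subtraction credits HSP70 with everything the beads remove, and spare Protein G will capture serum IgG. But these beads hold roughly 10 to 15 µg, against roughly 5 mg in the serum, so the loss is well under 1%. Albumin-bound fatty acids and lipoproteins, the obvious drivers of Plin2, are likewise too abundant for so few beads to deplete appreciably. A scarce active partner could leave with HSP70, though nothing here points to one.

Could HSP70 remain and shrink the difference? Five micrograms of antibody is a large excess over the nanograms to tens of nanograms I'd roughly expect. Serum IgG could displace some uncrosslinked antibody, but I'd expect most to stay bound for an hour. The blot should expose substantial failure, provided it clearly detects HSP70 in the starting serum.

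So I expect the difference to approximate the true contribution of serum HSP70 to Plin2 in these cultures, falling slightly short if some remains. Serum treated with control-IgG beads would confirm the attribution, particularly for a small effect, but I see no reason to expect a large bias.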